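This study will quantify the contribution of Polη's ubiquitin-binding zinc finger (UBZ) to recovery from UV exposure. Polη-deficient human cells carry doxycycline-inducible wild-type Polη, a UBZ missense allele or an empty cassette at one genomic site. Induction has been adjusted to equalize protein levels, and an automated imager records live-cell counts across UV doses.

Because UBZ missense proteins can accumulate poorly on chromatin and exaggerate the domain's importance, we will add nuclear-targeted Polη 1–511, which lacks the UBZ, and a full-length control mutated in the PCNA-binding box PIP2. Additionally mutating PIP1 and PIP3 in both will test redundancy. All lines will undergo chromatin fractionation with and without UV. Rescue lost will equal (wild type − construct)/(wild type − empty), using doses at 37% survival. If the missense protein is chromatin-depleted and underperforms the truncation, our estimate will compare truncation with control, acknowledging that other interaction sites are also deleted.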